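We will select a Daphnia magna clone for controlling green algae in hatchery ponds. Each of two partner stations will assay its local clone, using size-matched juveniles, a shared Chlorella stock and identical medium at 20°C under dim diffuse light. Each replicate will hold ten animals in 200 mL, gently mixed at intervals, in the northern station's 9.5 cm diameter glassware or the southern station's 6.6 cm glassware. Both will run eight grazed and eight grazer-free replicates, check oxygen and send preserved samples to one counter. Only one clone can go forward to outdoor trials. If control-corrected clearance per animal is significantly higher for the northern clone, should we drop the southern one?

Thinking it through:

The decision concerns which clone will graze better in ponds, while the measurement is algal loss for one clone in one kind of vessel at one station. Matching body size, food, medium and temperature removes several obvious differences. A single counter removes counting bias between stations, and the oxygen checks should catch hypoxia.

Volume per animal is equal too, but the shape of that volume differs. The northern vessel has a cross section of about 71 square centimetres, so its water is about 2.8 cm deep. The southern one has about 34, giving 5.8 cm. Could a twofold difference in depth change clearance by identical animals?

Chlorella settles slowly, and mixing plus the grazer-free controls should handle most passive loss. Dim diffuse light should limit both algal growth and crowding toward or away from a lamp. But Daphnia still move vertically, meet the surface and walls, and browse on the bottom. Depth and width could therefore change how much time they spend filtering and what food concentration they encounter. Vessels without animals cannot correct for an effect that acts through animal behaviour. All eight replicates would share that bias, so it could easily come out as statistically significant.

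I can't confidently predict the size or direction of a vessel effect, though it could plausibly rival a modest difference between clones. I am sure that this design cannot separate the two, and an advantage peculiar to three centimetres of water would mean little in a pond.

So I would not drop the southern clone on that result. Exchange the clones and, after rearing them under common conditions, assay both side by side in identical glassware filled to the same depth. If the northern clone still clears more, send it to the outdoor trials.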